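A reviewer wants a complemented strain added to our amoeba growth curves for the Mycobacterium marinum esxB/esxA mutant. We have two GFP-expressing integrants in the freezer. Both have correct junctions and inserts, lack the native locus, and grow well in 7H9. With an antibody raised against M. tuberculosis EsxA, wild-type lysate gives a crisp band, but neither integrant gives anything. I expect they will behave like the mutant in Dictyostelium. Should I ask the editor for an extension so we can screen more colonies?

Your only positive control is undiluted wild-type lysate, which tells you nothing about whether that antibody sees small amounts of M. marinum EsxA. Small amounts appear to be enough for growth in amoebae. Since both integrants are genetically correct, keep them, and provisionally expect growth near wild type.

Commit to reporting both, then infect beside wild type and the mutant at similar starting loads. Read GFP for about 72 hours at 25°C in at least three independent experiments. Using fold change from the first reading to a time chosen beforehand, calculate (complement − mutant)/(wild type − mutant). Values reproducibly above zero and approaching one answer the reviewer.

Describe expression separately. Run wild-type dilutions to find your detection limit, and probe lysates and filtrates for EsxA and EsxB, with long exposures beside the mutant.

Rescue without a band rests on little direct evidence, so it is not guaranteed. If yours fails, check the lipid PDIM by thin-layer chromatography. If it succeeds, claim restored growth only, because secretion needs its own measurement.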